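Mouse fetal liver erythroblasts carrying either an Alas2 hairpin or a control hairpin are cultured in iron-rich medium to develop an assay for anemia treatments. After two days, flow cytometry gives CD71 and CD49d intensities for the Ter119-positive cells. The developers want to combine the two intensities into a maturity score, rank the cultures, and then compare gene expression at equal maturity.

Such a score could give the least mature culture the highest rank. The reason follows from how the signals arise.

Let s be stage. In normal cells, the log intensity of each marker falls with s, which we can sketch as y = a − bs, with b positive. Suppose disturbed heme and iron metabolism lowers the signal by a further amount d. Then y = a − bs − d, and the normal calibration returns:

apparent stage = s + d/b.

A lagging culture appears advanced whenever d/b exceeds its lag. Averaging two markers averages their d/b terms, which cannot cancel if both are positive. CD49d can have such a term even though it is not a classical iron-regulated protein. Replication reduces noise and leaves d intact.

Since d is unknown, stage must come from another observation. First, therefore, count proerythroblasts and basophilic, polychromatic and orthochromatic forms on blinded May-Grünwald-Giemsa cytospins, and let those proportions set the ranking. Use nuclear condensation and size, because color, heme and globin all respond directly to the knockdown.

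Second, check for iron loading with Prussian blue and a labile iron probe, in media with and without added iron.

Third, since morphology has errors of its own, remove the proposed cause. Supply 5-aminolevulinic acid during differentiation, starting at 1 mM and checking that these cells tolerate it. More heme and more late forms, with fewer ring sideroblasts if any were present, support a heme-dependent lag.

Finally, equal y does not imply equal s, so sorting cannot guarantee matched stages. Harvest controls earlier, when their morphology is no more advanced than the knockdown's. An expression deficit that survives this comparison is unlikely to come from delay alone. Repeat that comparison for each assay.

The equation is only illustrative. Evidence for reversal is sparse and comes from human cells, so compare markers with slides in this mouse system before adopting any score.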